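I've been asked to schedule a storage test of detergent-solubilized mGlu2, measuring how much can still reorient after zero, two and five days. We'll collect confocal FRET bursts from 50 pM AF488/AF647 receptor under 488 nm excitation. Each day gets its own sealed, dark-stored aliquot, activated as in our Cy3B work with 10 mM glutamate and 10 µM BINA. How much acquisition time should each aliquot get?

The obvious worry is cumulative bleaching, but no aliquot sees light before its own measurement.

What bothers me more is that the time needed depends on picking out a scarce molecule amid a 200,000-fold excess of another, at a dose chosen for a different laser. A detector adds up everything in its window, whatever the source. In NMR of fecal extracts, a broad hump, probably from leftover macromolecules, gets integrated with the metabolite peaks, and the weakest suffer most.

My weak peaks are the bursts, and my hump would come from BINA. It is fine near 532 nm but raises background at 488 nm, probably through fluorescence. The size is unknown, as the evidence is only qualitative. Dim bursts could vanish, and stray donor counts would drag FRET down, so I could misjudge both the recording time and the surviving active fraction.

I'll therefore cut BINA to 1 µM, which with saturating glutamate should give clear bursts and full reorientation. Before day zero, I'll compare both doses on our green-excited reorientation sensor and run protein-free blanks with and without BINA. With a 0.16 ms interphoton limit, I need background well below 6 kHz, and I'll subtract what remains in each channel. Then I'll set the acquisition time from the burst rate at 1 µM.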